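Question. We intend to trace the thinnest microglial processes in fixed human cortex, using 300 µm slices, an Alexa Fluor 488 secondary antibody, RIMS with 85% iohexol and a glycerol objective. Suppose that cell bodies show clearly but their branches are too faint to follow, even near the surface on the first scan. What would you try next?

Model answer. One component of this protocol is both extremely concentrated and never varied. Minor side effects of a helper can become major at such levels. In light-driven hydrogen production, ascorbate is meant merely to supply electrons, yet a large excess can break up the active dye aggregates, probably by replacing their counterions.

Our helper is iohexol, and lost fluorescence would make branched cells look stunted. Faintness at the surface on a first scan argues against scattering or bleaching.

Iohexol suppresses the signal of xanthene dyes, including this one, in a concentration-dependent way that remains unexplained. I would move spare slices to OPTIClear, where 25% 2,2'-thiodiethanol and 20% N-methylglucamine allow index matching with just 32% iohexol (all w/v, pH 7–8). After six hours at 37 °C, I would image at the original settings, expecting brighter branches, though still short of their brightness in buffer.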